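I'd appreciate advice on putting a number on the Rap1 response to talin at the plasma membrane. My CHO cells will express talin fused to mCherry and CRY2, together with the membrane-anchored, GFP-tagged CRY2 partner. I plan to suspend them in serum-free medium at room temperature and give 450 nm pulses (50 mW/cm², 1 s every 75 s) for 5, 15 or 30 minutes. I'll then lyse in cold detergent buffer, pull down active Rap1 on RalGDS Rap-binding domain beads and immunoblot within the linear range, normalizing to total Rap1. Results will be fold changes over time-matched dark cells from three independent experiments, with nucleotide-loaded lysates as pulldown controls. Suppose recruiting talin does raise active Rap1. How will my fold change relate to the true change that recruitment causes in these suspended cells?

Let's write down our number: captured Rap1 over total Rap1 in lit cells, divided by the same quantity in dark cells. Suspension, serum withdrawal and room temperature affect both arms, so the time matching accounts for them. What could act unequally?

First, we have the light itself, which can heat the sample or generate oxidants through flavins. One second in every 75 averages about 0.7 mW/cm², and 30 minutes delivers about 1.2 J/cm². Heating will be negligible, and this is a mild photochemical dose. To mislead us it would have to activate Rap1 by an amount comparable to talin recruitment, which seems unlikely. Illuminating cells that lack the membrane anchor would check that. Meanwhile, CRY2 stays bound for minutes, so our pulses should sustain recruitment.

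Next, we could lose active Rap1 after lysis, through GTP hydrolysis or incomplete capture. If we recover the same fraction in both arms, that loss cancels. Talin does bind Rap1, but weakly, so once diluted in detergent it should compete poorly with excess RalGDS domain. Prompt, cold processing limits hydrolysis, and the nucleotide-loaded lysates show whether the beads discriminate and have capacity to spare.

Finally, our dark cells might already have some talin at the membrane, which would raise the denominator. Dark binding of this pair is normally low relative to the induced response, so we would need considerable stray light or very high expression to lose much of the effect. Handling under red light should keep it small.

So we should expect a fold change above one that reasonably tracks the true change at each time point, with no large built-in bias. A true doubling should read as roughly twofold, within immunoblot precision. We should report it as the change in the active fraction of Rap1 averaged over the suspended cells, since the local change at the plasma membrane may be larger.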